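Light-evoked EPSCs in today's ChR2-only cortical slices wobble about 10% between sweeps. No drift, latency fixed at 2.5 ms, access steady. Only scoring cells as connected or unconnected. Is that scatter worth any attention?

No, 10% is ordinary sweep-to-sweep variation, and fairly tight for a synaptic response. Transmitter release is probabilistic, and the number of axons recruited can differ slightly with each flash. With steady access, no drift and a fixed 2.5 ms latency, you have stable recordings, and that scatter won't change whether a cell counts as connected.

Carry on, using the same rule for every cell. A reasonable one is to average 10 to 20 sweeps, delivered 10 to 20 seconds apart, and require a time-locked response exceeding about three times the baseline noise SD. The negative calls deserve more care, so before scoring a cell as unconnected, try your maximum light setting and confirm that another cell in that slice responds, since weak expression can look like an absent connection.

Your latency is consistent with direct input. If you plan to call the connections monosynaptic, confirm in a few cells that the response disappears in 1 µM TTX and returns when you add 4-AP, starting around 100 µM. For simply scoring connected or unconnected, today's recordings are fine as they are.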